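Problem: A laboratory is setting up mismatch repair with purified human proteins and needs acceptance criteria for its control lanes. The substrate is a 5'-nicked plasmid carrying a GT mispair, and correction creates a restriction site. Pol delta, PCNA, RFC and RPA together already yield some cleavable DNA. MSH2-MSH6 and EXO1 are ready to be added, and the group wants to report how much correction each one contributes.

Do not require the polymerase signal to persist in every control. With budding yeast proteins, Msh2-Msh6 in slight excess over PCNA nearly abolishes Pol delta strand displacement, and product returns when Exo1 or Rad27 is supplied. Suppression depends on PCNA interaction and does not need mispair binding. This is established for yeast proteins on a CC mispair, so test whether it holds for your proteins and substrate.

1. Calculate R as moles of MSH2-MSH6 divided by moles of PCNA trimer. If the PCNA stock is listed as monomer, divide that amount by three first.

2. Without nuclease, titrate R through 0, 0.4, 0.8, 1.3 and somewhat higher. Behavior like that of yeast would give partial inhibition below 1 and almost no product near 1.3.

3. If the signal drops, add more PCNA or reduce MSH2-MSH6. Returning product supports suppression. Expect no dip with Pol epsilon or with too little Pol delta to give background.

4. At the chosen ratio, run the polymerase mix alone, with MSH2-MSH6, with EXO1, and with both. Look for a fall with MSH2-MSH6 and recovery with both. Titrate the nuclease, since yeast doses may not transfer.

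5. Examine both restriction fragments. Displacement leaves a flap that slows one of them, while mature product gives both expected sizes. Report total cut DNA and mature product separately.

6. Measure the nuclease contribution against the lane containing MSH2-MSH6 without nuclease, whether or not a dip appears. Subtracting the polymerase-only value would understate repair wherever that background has been suppressed.

7. Test mismatch recognition by substituting a mispair-binding mutant in the complete reaction. Neither a blank control nor normal mobility proves recognition. The yeast mutant still suppresses but fails to support Rad27-coupled repair, and Rad27 can generate normal-sized product without Msh2-Msh6. Keep the same possibility in mind if you use human FEN1.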